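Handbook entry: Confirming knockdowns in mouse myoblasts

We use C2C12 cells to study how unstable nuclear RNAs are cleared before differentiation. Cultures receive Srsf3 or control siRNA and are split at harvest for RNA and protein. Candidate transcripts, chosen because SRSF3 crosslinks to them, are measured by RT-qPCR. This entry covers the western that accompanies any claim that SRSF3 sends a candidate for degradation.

1. Probe for RBM7, ZCCHC8 and MTR4 alongside SRSF3, RRP40 and a loading control. These three form the nuclear exosome adaptor NEXT, which drops with SRSF3 knockdown in HeLa cells. Myoblasts need their own check.
2. Load serial dilutions of control lysate, because weak antibodies exaggerate partial losses.
3. Assay a known NEXT substrate, because its accumulation suggests generally impaired decay.
4. If NEXT is reduced or unmeasured, report that SRSF3 promotes turnover "directly or indirectly." Even a crosslinked RNA may survive simply because its decay machinery is depleted.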